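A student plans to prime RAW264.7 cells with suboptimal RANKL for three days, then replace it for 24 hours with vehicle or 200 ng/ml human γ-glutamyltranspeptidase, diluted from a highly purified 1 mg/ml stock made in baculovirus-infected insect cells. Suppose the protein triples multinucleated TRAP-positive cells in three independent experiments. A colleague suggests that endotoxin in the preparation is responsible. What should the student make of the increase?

Let's follow what goes into the well. The colleague's mechanism is reasonable, because RAW264.7 cells respond to endotoxin, and after RANKL priming it can drive them to finish differentiating and fuse. So we need to ask how much could be there.

Insect cells and baculovirus make no lipopolysaccharide, so it would have to arrive incidentally from water, columns or plasticware. The protein is highly purified, and we dilute it 5,000-fold. To supply roughly 1 ng/ml, a plausible dose for a strong effect, the stock would need 5 µg/ml, or roughly 50,000 endotoxin units per milligram. Even a tenth of that would be gross contamination. Preparations like this typically contain under about 1,000 units per milligram, often far less, giving at most roughly 20 pg/ml in the well. That is unlikely to triple osteoclast numbers in a day.

What else do we add? Stock salts, stabilisers and any traces of insect-cell material undergo the same dilution after purification, making them poor candidates. Serum, plastic, residual RANKL and the medium change are shared with the vehicle wells, so they cannot by themselves explain the difference.

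We should therefore read the increase as most likely a real effect of GGT, promoting osteoclast formation from RANKL-primed precursors. An endotoxin assay on the stock would answer the colleague cheaply, but contamination is not the leading explanation. The result does not yet tell us whether GGT's enzymatic activity is needed, or whether it works on unprimed cells.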